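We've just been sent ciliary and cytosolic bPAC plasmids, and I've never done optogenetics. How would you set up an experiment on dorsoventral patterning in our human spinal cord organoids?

I'd ventralize the organoids with SAG and ask whether blue light reverses it. bPAC makes cAMP when lit, which activates PKA and represses Hedgehog signaling, so illuminated tissue should become more dorsal.

Sequence the plasmids, checking for the F198Y variant, which has less dark activity. Then make stable lines by AAVS1 knock-in, or piggyBac if speed matters more. Choose clones with modest, similar expression, and confirm targeting by ARL13B staining. Meanwhile, titrate SAG from about 50 to 1,000 nM in parental organoids with your usual retinoic acid, and take the lowest dose giving solid OLIG2 and NKX2.2.

Use a 450 to 470 nm LED array in the incubator. Start around 0.5 mW/cm², 100 ms every two minutes, since longer pulses can impair viability, and vary the dose tenfold each way, checking the medium temperature. Pilot in plated neural progenitors, measuring GLI1 after 24 hours and using 10 µM forskolin as a positive control.

Then compare ciliary, cytosolic and parental organoids, lit and dark, throughout SAG treatment, including a no-SAG reference. Aim for eight to ten per condition in three differentiations. After about a week, stain for NKX2.2, OLIG2, NKX6.1, PAX6 and PAX7, expecting the ventral markers to fall.

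Use lit parental organoids as your negative control, because strongly expressed cytosolic bPAC can also dorsalize forebrain organoids under prolonged light. Spinal tissue may differ, so test for a ciliary advantage by lowering the dose in both lines.

Handle all bPAC cultures under red light and shield the dark plates, because room and microscope light can activate the enzyme.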